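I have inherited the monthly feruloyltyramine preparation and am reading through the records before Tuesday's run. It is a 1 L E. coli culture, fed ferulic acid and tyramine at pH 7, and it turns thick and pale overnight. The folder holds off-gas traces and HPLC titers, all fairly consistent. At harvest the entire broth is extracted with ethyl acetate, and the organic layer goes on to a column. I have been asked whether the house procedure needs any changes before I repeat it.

The house procedure adds a little product as seed at feed start, which makes me pause. Seeding can cause trouble when the precipitate has to be caught on a coarse filter that passes cells. It lowers supersaturation, yet the broth may clog the filter. For that route I would leave the culture to nucleate alone and filter promptly.

But we extract the entire broth. The particles dissolve in solvent, and no cake ever has to drain, so that objection does not apply. I will follow the procedure as written.

I will weigh the seed, feed at the established rate and watch the CO2. I still expect a temporary dip, and I do not expect seeds to increase the titer. A lasting decline with rising substrate would mean slowing the feed early or harvesting late. For total product, I will dissolve a well-mixed sample in pH 11 buffer, assay it and subtract the seed contribution. Then I will extract as usual, checking that no solid remains before discarding the aqueous layer.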